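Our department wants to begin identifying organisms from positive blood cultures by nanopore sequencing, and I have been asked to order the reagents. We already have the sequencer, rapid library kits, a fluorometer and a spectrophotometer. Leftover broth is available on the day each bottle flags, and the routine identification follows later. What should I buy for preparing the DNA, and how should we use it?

Order the QIAamp BiOstic Bacteremia kit, which includes inhibitor removal, and some AMPure XP beads. Leave host-depletion reagents off the order. They look essential for a bloody sample, but roughly two thirds of the sequence from a positive bottle is already microbial. Even flawless depletion would buy around 1.6 times as much useful data, while the resulting extracts can be impure enough to cost you an entire run. Beads cannot be relied on to rescue them.

1. Begin the kit's standard protocol with 1–1.5 mL of broth that has had no pretreatment. This choice matters most.
2. Quantify on the fluorometer, and look for A260/230 of at least 2.2 and A260/280 of at least 1.8.
3. If either is low, clean with 1.8× beads, retest, and pool only those that pass.
4. Use 200 ng for each barcode, and subtract human reads on the computer.

The cutoffs are rules of thumb, and depletion does work in some laboratories. Confirm your setup on a handful of bottles and blanks by tracking active pores and comparing with the routine identifications.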